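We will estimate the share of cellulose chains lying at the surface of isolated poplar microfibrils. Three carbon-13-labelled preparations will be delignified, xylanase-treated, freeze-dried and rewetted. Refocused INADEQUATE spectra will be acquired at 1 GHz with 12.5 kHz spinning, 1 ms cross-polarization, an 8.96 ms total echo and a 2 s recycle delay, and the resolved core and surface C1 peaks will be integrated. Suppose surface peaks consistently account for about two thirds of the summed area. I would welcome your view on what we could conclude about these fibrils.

I first want to know whether a surface carbon and a core carbon give comparable signal. Each C1 has one attached proton and sits in a fairly rigid chain, so cross-polarization should be near its plateau by 1 ms, while rotating-frame relaxation typically takes ten milliseconds or so. The 2 s delay may leave protons partly saturated, but spin diffusion crosses a roughly 3 nm fibril within tens of milliseconds, so both populations recover together.

The 8.96 ms echo gives me more pause, because it is comparable to likely coherence lifetimes. The C1–C2 couplings are nearly identical, leaving differential decay as the concern. With illustrative lifetimes of 12 ms at the surface and 15 ms in the core, the surface is under-counted by about 14%, and an observed 67% means a true 70%. Disguising a true half, or four fifths, would require a twofold difference in response. That seems unlikely for the same carbon in chains packed into one fibril.

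I also wonder whether freeze-drying presses fibrils together and hides surfaces. Some bundling is likely, but contact seldom creates the crystalline register of a true core, and rewetting should restore much of the surface environment.

I would conclude that about two thirds of the chains lie at the surface, give or take several percentage points. That indicates thin fibrils, roughly 3 nm across, and fits an 18-chain model with twelve surface and six core chains, although the ratio alone cannot exclude somewhat larger arrangements such as 24 chains.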